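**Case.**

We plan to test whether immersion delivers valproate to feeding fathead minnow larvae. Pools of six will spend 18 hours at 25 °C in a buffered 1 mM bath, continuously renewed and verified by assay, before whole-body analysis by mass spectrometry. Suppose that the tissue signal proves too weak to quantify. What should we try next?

**Working.** Decay of the drug in the water is the obvious suspect, but renewal and assay exclude it. The weaker point is that delivery is judged only long after it starts. Whenever losses have time to overtake gains, waiting makes a real effect look small. In pooled stem cell screens, potent differentiation factors act within a day, but their cells are subsequently outgrown, so late harvests can miss them.

Here the dwindling quantity would be absorbed drug. A longer soak might not help, and we could abandon immersion even though it delivers useful amounts earlier.

Constant dosing does not ensure accumulation to a plateau. In zebrafish aged six to seven days, valproate can triple between five minutes and one hour, then return to its five-minute level overnight, perhaps through metabolism. Those levels are only about 1–3% of the bath. This is not seen consistently across laboratories and must be tested in minnows. Keep the dose, and sample at five minutes and 1, 3, 8 and 18 hours. Pool more larvae or reduce the extract volume until tissue levels of 0.1% of the bath are measurable, and compare every sample with a dip-and-wash control.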